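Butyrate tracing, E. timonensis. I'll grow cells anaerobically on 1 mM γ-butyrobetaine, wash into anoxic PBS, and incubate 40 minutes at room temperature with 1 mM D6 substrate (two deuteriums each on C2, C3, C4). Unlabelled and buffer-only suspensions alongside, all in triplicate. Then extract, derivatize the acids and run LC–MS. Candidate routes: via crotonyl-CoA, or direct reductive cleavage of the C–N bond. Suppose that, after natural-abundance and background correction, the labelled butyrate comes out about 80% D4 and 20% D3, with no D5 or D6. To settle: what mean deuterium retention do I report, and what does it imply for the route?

Mean retention is 0.8 × 4 + 0.2 × 3 = 3.8 deuteriums. Direct cleavage predicts D6. Elimination followed by isomerization to crotonyl-CoA removes one deuterium each from C3 and C2, predicting D4.

Could C2 exchange mimic this? Spontaneous exchange is negligible in 40 minutes at neutral pH and room temperature, even for a thioester. Partial enzymatic exchange would leave D5 and D6, and even complete C2 exchange stops at D4, so it cannot explain D3. The crotonyl route with modest additional exchange explains both peaks.

Report 3.8 of 6 deuteriums retained (63%), supporting the route through crotonyl-CoA over direct reductive cleavage.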